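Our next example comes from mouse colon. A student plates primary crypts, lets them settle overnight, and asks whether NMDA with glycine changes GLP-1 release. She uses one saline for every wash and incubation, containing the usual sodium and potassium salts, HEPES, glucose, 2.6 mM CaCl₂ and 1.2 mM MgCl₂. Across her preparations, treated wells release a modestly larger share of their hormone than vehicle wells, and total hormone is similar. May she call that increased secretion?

She may. You would hesitate if magnesium had been left out to unblock the receptor, because primary crypts can then come off the dish, and a depleted lysate makes the released share look larger. But look at her recipe. It supplies 1.2 mM magnesium at every step, so that cause is absent, and her steady totals agree. She should calculate 100 × supernatant / (supernatant + lysate) from hormone amounts, compare treatment with vehicle within each preparation, and report the increase. Her next step is the ordinary antagonist control for specificity.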